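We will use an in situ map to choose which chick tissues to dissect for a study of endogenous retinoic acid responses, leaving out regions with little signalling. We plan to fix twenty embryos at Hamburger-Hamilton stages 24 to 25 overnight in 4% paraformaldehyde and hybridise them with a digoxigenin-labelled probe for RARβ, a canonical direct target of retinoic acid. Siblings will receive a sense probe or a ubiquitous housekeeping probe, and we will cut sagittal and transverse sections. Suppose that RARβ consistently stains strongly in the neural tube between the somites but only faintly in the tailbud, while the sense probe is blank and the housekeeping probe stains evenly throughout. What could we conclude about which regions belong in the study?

Strong RARβ staining in the neural tube makes sense, since the neighbouring somites express Raldh2 and supply retinoic acid. The faint tailbud needs more thought, because that result would remove a tissue from the study.

Poor probe penetration or degraded RNA could make a region pale, but either should also weaken the housekeeping signal, which is even. Trapped probe or endogenous phosphatase could darken the neural tube, but that should also appear with the sense probe, which is blank. With consistent results across twenty embryos and two section planes, I believe the difference in RARβ RNA would be real.

Turning that into a difference in signalling, however, requires both tissues to make similar amounts of RARβ for a given dose of retinoic acid. One is differentiating neural tissue, while the other contains the last axial progenitors, with a history of high FGF and Wnt activity. Even a direct target depends on the receptors, cofactors and chromatin available in each cell. RARβ also encodes a receptor that promotes its own transcription, so a modest difference in inducibility could become a large difference in staining. The tailbud could therefore respond through other genes while expressing little RARβ, and neither control would reveal it.

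Would that matter at this age? Earlier tailbuds are protected from retinoic acid by Cyp26a1, which makes a pale tip look unsurprising. By stages 24 to 25, though, elongation is ending, Cyp26a1 and Fgf8 have declined, and the chick tailbud expresses Raldh2 itself. With a local source and less degradation, there is a substantial risk of discarding a tissue where signalling is active.

I would include the trunk neural tube and keep the tailbud too. I am confident that this map cannot justify excluding it, though less sure how strongly it signals. Before dropping any faint region, I would test size-matched live explants on retinoic acid reporter cells, so that the same responding cells measure every tissue.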